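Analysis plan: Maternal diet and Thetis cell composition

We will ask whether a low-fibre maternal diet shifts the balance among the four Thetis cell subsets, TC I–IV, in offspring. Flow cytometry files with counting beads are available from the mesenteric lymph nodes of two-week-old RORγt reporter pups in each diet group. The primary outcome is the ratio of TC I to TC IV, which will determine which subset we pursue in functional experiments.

The numerator will include all lineage-negative, CXCR6−, MHCII-high, NCAM1+ events among live CD45+ singlets, irrespective of RORγt. TC I express this factor weakly, so a shared reporter-positive parent gate would roughly halve the ratio and could make a dietary effect on expression look like a change in composition. Fate mapping with RORγt-Cre would not restore most omitted cells. TC IV, which express more RORγt, will retain their conventional gate. Because the shortfall is established in only one setting, we will tabulate both reporter fractions per pup and apply no fixed correction.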